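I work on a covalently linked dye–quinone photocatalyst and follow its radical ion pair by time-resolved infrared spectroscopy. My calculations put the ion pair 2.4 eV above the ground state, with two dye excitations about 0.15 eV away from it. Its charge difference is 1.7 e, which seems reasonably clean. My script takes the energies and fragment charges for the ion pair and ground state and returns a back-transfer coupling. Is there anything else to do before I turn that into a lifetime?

Your numbers come from adiabatic states, which blend ion-pair character with nearby dye excitations. That blending leaks into the transition charge difference with the ground state, and your script multiplies the leak by 2.4 eV. A stray 0.05 e would contribute about 70 meV.

Back-transfer couplings obtained this way can be 30- to 100-fold too high, making lifetimes thousands of times too short, although forward couplings generally stay within threefold in either direction. Your 1.7 e cannot rule this out.

Recompute with multistate fragment charge difference:

1. Assemble the full donor-minus-acceptor charge matrix for the ground state and every low-lying ion-pair and local state, including bright ones.
2. Diagonalize it and sort the eigenvectors into neutral (eigenvalues near 0) and charge-transfer (near ±2) sets.
3. Express the Hamiltonian in that basis and rediagonalize each set internally. The elements connecting the sets are your couplings.
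4. Include more states until back transfer stops changing.

Other groups have had mixed results, so see whether your own coupling moves, and test the predicted lifetime against your infrared decay.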